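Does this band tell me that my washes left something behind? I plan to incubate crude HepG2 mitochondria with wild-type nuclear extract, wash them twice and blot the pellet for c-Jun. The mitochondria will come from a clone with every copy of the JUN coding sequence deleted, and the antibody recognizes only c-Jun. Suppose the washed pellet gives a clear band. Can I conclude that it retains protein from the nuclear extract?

A rushed answer would wrongly dismiss your band as the mitochondria's own c-Jun. That objection belongs to ordinary HepG2 cells, where c-Jun resides in mitochondria as well as nuclei, so finding it in a mitochondrial fraction does not establish nuclear carryover.

Your mitochondria, however, come from cells that cannot make c-Jun. They bring none into the tube, which leaves the added extract as its only source. Run the blot as planned, and report a clear band as protein retained from the nuclear extract.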